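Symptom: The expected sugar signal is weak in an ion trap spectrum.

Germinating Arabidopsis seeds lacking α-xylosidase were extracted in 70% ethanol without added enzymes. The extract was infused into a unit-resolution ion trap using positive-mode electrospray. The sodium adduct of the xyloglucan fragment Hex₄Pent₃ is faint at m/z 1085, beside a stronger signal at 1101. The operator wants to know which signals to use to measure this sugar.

Likely cause: Some of the sugar may be oxidized, which can be substantial in these seeds. Its oxidized sodium adduct (1101.333) overlaps the unmodified potassium adduct (1101.312). Separation requires resolving power above 50,000, beyond both this trap and routine MALDI-TOF. Adding 1101 to 1085 could therefore count two compounds as one.

Remedy:

1. Dry the clarified extract and redissolve it in water.
2. Move to liquid chromatography with high-resolution negative-mode electrospray, where deprotonated ions carry no metal. Size exclusion in 50 mM ammonium formate with 0.1% formic acid is suitable.
3. Trace both 1061.341 and 1077.336. A difference due to potassium disappears in this mode, whereas added oxygen still contributes 15.995 Da.
4. Fragment 1077. Loss of 136 Da to give 941, replacing the ordinary 120 Da cross-ring loss, locates the oxygen on the reducing-end hexose.
5. Integrate the forms separately against a stable reference peak.

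Carry an unmodified standard through the extraction to reveal oxidation from handling. Until these checks are complete, record 1101 as either ion or a mixture.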